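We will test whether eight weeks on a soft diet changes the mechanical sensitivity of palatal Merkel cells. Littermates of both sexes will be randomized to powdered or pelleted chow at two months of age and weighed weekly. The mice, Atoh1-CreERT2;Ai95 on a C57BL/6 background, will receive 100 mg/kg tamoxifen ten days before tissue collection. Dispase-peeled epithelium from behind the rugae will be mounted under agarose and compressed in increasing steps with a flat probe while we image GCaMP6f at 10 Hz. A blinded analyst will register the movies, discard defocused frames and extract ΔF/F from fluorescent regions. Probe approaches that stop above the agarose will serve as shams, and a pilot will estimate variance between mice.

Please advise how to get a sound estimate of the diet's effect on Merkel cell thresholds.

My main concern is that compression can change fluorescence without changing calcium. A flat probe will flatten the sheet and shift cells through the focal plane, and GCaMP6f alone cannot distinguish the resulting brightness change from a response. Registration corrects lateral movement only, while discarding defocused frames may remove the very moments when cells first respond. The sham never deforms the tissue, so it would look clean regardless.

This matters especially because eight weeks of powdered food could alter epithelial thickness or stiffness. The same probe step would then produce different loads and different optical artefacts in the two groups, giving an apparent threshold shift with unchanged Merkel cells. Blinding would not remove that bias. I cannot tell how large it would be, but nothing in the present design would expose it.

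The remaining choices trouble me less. The exception is the driver, because nothing else identifies the cells. If a neighbouring cell carried GCaMP and responded, would any control tell me? None would, so specificity needs testing in this tissue.

How badly it can fail is something only experiments on oral epithelium can reveal, and the evidence so far is thin. In palate, as little as a tenth of Atoh1-CreERT2 label may belong to Merkel cells, and other epithelial cells produce their own calcium responses to compression. VGLUT3-Cre has proved much more selective there. Staining a few whole mounts for GFP and keratin 8 would expose the problem as green cells lacking the marker.

I would use VGLUT3-Cre to drive GCaMP6f, starting the cohort only once that stain shows nearly all labelled cells are keratin 8-positive. To handle movement, the pilot should also repeat the compressions with calcium clamped, setting the response criterion above whatever signal remains. I would then compare single-cell thresholds with the mouse as the unit, noting that any shift could reflect tissue mechanics as well as cellular sensitivity.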